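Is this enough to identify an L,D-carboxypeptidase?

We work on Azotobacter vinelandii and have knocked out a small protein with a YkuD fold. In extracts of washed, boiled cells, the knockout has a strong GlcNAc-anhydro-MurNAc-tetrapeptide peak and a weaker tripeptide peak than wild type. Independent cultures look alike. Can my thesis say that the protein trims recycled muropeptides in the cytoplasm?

Anhydromuropeptides arise when lytic transglycosylases cut up the wall, and they leave carrying whatever stems the wall had. Some are already tripeptides because of periplasmic L,D-transpeptidases. Others become tripeptides after AmpG imports them and a cytoplasmic L,D-carboxypeptidase trims them. Boiling pools both compartments, so losing either enzyme can reproducibly give your peaks. At present, your thesis can say only that the gene affects the tetrapeptide-to-tripeptide balance of turnover products.

To go further, make four comparisons, of which the first three matter most.

First, reopen your files and integrate UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. When trimming fails, Mpl joins tetrapeptide to UDP-MurNAc, so a normally undetectable precursor becomes prominent while the pentapeptide form drops. You would not expect that from a missing transpeptidase.

Second, purify sacculi and analyze a muramidase digest. A transpeptidase knockout should lose 3-3 bridges, tripeptide stems and glycine-exchanged stems, and its cells should incorporate less fluorescent D-amino acid along their sides. A carboxypeptidase knockout should still label, and may have more 3-3 bridges despite less cross-linking overall. Using molar percentages, overall cross-linking is dimers + 2 × trimers + 3 × tetramers.

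Third, compare an ampG deletion with the double deletion, sampling both cells and supernatant. If you are right, their anhydro-tetrapeptide levels should match, because the fragments never reach your enzyme. The tetrapeptide precursor should also sink below the pentapeptide precursor, without necessarily vanishing. If the anhydromuropeptides still differ, suspect activity ahead of import.

Fourth, examine the protein. Look for a signal peptide and localize a fluorescent fusion that is full length and rescues the knockout. Test purified enzyme next to a known carboxypeptidase, expecting conversion of disaccharide-tetrapeptide to tripeptide and no action on pentapeptide.

Treat these as directions of change, since the evidence comes from a species with just one L,D-transpeptidase. Redundant enzymes, periplasmic carboxypeptidases or a more selective Mpl could blur individual tests, so check them against each other.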